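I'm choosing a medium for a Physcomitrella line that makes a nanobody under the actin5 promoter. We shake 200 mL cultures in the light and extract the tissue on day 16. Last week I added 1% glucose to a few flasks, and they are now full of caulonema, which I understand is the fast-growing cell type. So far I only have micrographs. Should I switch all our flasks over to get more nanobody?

Keep your production flasks sugar-free. By day 16, 1% glucose can cost you most of the product with no useful gain in biomass. Your micrographs cannot predict yield, because sugar and auxin both induce caulonema while pushing production in opposite directions.

Try auxin itself, comparing 10 µM 1-naphthaleneacetic acid with no addition in at least three sugar-free flasks each. Assay up to harvest, and choose by nanobody per gram multiplied by harvested fresh weight. Little is known about other lines and proteins, so run matched glucose flasks if you want confirmation for yours.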